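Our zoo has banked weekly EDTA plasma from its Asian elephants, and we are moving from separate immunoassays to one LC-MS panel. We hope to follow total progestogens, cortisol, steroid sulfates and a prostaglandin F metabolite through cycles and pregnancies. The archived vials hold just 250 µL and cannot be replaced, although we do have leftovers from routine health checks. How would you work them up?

Digest the plasma with proteinase K before you precipitate anything. Going directly to solvent can strand protein-bound hormones in the pellet, and trying to free them with phosphoric acid may leave you with even less.

For one vial, mix in the internal standards, followed by 5 µL apiece of 20 mg/mL enzyme and 0.25 M calcium chloride. Shake it well for a quarter of an hour at 37 °C. Afterwards, bring down the protein using 125 µL of 0.1 M zinc sulfate and 250 µL of cold methanol, then shake and spin under refrigeration. Five parts supernatant to three parts water gives the roughly 25% methanol you need for conditioned HLB. Water and 5% acetonitrile serve as successive washes, and neat acetonitrile releases the hormones.

I know of no validation in elephants, and the evidence elsewhere is modest, so practice on the leftovers. Prepare matched portions with no enzyme and with several incubation times, ideally including a pregnant animal. Open the archive once uncorrected native peak areas show a benefit that levels off.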